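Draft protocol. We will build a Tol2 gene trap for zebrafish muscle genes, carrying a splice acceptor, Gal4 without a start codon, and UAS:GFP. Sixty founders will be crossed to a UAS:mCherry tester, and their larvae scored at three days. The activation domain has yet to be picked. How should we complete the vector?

Comments. Enhancer traps are the obvious worry, but your red tester will distinguish them.

More important is that the signal depends on a protein whose abundance you don't control. When such a protein is scarce and attached to something else, weakening it can leave real events below detection. Here each trapped gene sets the supply of a Gal4 fusion, which is probably why attenuated Gal4-FF, the seemingly safe choice, can give no lines from a screen this size.

The evidence covers one backbone, but there even bright Gal4-VP16 fusion lines show no overt toxicity. Proceed as follows.

1. Build with Gal4-VP16 by default.
2. Inject 25 pg of plasmid with and without 25 pg of transposase mRNA, running any weaker activator alongside.
3. Image at three days with identical settings. Expect darkness without transposase, and fluorescent cells in nearly every embryo with it.
4. Redesign any dimmer version, and raise the brightest 20–30% from the vector that passes.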